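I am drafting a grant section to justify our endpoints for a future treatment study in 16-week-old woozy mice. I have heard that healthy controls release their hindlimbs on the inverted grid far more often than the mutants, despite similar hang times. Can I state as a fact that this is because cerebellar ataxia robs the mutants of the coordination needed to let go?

No. You can state the difference firmly: controls release roughly twenty times as often with the sexes pooled, while mutants pause more. Better motor ability is the likely explanation, but releases may also reflect exploration. Nor can you single out the cerebellum, because cerebellar damage, early muscle disease or both could be responsible.

Justify the endpoints by what they detect. Latency alone misses the impairment, and counting releases as errors reverses the ranking. Write, "We will score releases and immobility blind, alongside latency, provisionally interpreting more releases as better motor function and more immobility as worse."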